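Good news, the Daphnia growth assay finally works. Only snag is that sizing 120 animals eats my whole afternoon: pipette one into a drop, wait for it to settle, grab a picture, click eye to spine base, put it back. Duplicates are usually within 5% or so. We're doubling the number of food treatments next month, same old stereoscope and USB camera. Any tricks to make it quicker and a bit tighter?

Photograph everything first and measure later. Set out 10 to 12 animals in separate drops on a Petri dish lid, then draw off water until each lies still on its side. That removes the wait and reduces tilt, probably your main source of scatter. Return them within a couple of minutes, and use cool lighting. If they still twitch, take a short video and compare frames to pick the flattest, since tilt makes an animal measure short and is easy to miss in a single picture.

Fix the zoom so your largest animal nearly fills the frame, and photograph a micrometer each session. An ImageJ macro can then open each image, record your eye to spine base line and advance.

Try it on 20 animals, repositioning between duplicates and aiming for 2 to 3%. Next month, interleave the treatments so growth during the session doesn't bias the comparison.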